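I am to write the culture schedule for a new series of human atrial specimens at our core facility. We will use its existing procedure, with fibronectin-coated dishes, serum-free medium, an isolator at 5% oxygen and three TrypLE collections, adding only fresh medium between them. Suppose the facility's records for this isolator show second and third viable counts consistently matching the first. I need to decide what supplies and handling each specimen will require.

This combination makes me pause, because serum-free atrial explants on fibronectin in an isolator can give one normal harvest and then almost nothing. Cells may still be emerging in those cultures, and the likely trouble is that the enzyme has taken the coating away. The remedy there is 10 µg/mL fibronectin in saline for 30 minutes after collection, which gives a robust second harvest.

What settles my case is the facility's own counts. They come from the same tissue, isolator and procedure that I will use, and the later harvests keep pace with the first on medium alone. There is no lost yield for me to recover. Nor is that implausible, since the collapse is not universal and serum-free heart explants also yield well in conventional incubators, apparently without recoating.

I will therefore order fibronectin for the initial coating, plus enough enzyme and medium for three collections. Viable counts will go into the records as usual. The schedule will say to harvest, refeed and return the dishes to culture.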